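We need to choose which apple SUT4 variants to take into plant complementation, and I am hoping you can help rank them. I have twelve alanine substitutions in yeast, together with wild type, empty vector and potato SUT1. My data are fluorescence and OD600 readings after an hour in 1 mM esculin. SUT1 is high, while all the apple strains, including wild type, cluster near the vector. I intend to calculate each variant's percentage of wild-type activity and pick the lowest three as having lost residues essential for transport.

Ranking these readings would label residues essential on the strength of noise. Your wild type is at background, so each corrected percentage would have a denominator near zero.

The protein may nevertheless be functional. Since v/Vmax = S/(Km + S), an illustrative Km of 8 mM gives 11% of maximum at 1 mM substrate and 50% at 8 mM. If capacity is also low, the first rate can be undetectable. High-affinity SUT1 offers no assurance against this.

1. Establish wild-type uptake at a higher concentration, starting with 8 mM esculin. This matters most. The figure comes from limited work on potato SUT4, and findings in other labs are mixed, so compare 1, 2, 4 and 8 mM yourself. Check solubility and include empty vector at every level.
2. Make the solutions in 25 mM phosphate or citrate at pH 5, and refine the pH once you have a signal. Avoid high calcium, which inhibits uptake.
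3. Resuspend each pellet in 200 µL and shake at 30 °C for 60 minutes.
4. Spin at 1,300 × g for five minutes and wash twice with 200 µL of buffer. Measure with excitation at 367 nm and emission at 454 nm, then divide by OD600. Adopt a concentration that reliably distinguishes wild type from vector.
5. Add 20 mM sucrose during uptake, with glucose and sorbitol as separate controls. This small excess may remove only about half the uptake, while the controls should do much less.
6. Once wild type passes, remeasure the variants. Using the normalized readings, calculate 100 × (variant − vector)/(wild type − vector). Choose those that are reproducibly low, and check that they reach the plasma membrane before attributing the loss to transport itself.

If wild type stays at background, postpone the ranking and test radiolabelled sucrose. More esculin is unlikely to help a protein that does not accept it or remains inside the cell.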